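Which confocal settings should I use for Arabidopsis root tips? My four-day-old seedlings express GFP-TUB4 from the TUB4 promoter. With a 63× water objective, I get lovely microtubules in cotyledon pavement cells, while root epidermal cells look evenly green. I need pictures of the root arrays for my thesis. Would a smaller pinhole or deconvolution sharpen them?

**Best answer:** Neither is likely to help, because wild-type GFP-TUB4 enters shoot microtubules but remains cytosolic in roots. Remake your construct with Thr166 changed to alanine (T166A, counting from tubulin's first methionine), which gives strong root microtubule labelling. Retain the native promoter, as 35S expression harms growth and survival. Hunting through more wild-type transformants will probably waste your time. Check about ten new lines for distinct filaments in the root epidermis itself. No growth defects are reported, but that evidence is qualitative, so compare root elongation, skewing and twisting with untransformed seedlings.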